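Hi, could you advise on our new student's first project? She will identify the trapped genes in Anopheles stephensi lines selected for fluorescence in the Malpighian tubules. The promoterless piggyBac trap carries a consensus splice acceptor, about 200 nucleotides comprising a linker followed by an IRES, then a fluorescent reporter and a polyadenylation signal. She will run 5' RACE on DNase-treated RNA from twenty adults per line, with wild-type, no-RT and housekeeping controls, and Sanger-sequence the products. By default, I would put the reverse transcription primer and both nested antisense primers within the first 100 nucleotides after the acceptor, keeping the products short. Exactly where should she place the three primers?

A RACE product will appear only if a transcript contains all three primer sites. These lines were selected for fluorescence, which tells me that the reporter coding sequence is present in a translated RNA. It doesn't tell me that the first 100 nucleotides after the acceptor are there.

If splicing uses the intended acceptor, they will be, and a consensus sequence favors that. But the upstream exon could join a cryptic acceptor farther into the linker or IRES, or transcription could start within that stretch. Such a message could still fluoresce, through whatever IRES remains or by ordinary cap-dependent translation, while lacking the default primer sites. I can't say how often this happens with this construct, but every line shares the cassette, so one favored cryptic site could affect many of them. She would see an empty lane with a good housekeeping control and probably blame low abundance. The wild-type and no-RT controls catch spurious products, but would not explain this absence.

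True scarcity is possible because tubules are a small part of an adult, though nested PCR should recover a message abundant enough to give visible fluorescence. Genomic DNA is already covered. What would moving the primers into the reporter cost? Products would be roughly 200 to 250 nucleotides longer, which is easy to amplify and leaves most of a Sanger read for the trapped exon. Reverse transcriptase would have to cross a potentially structured IRES, but a thermostable enzyme at about 55°C should manage one this short.

The default risks missing real fusions for very little gain, so I would put all three antisense primers in the reporter's 5' coding region. Counting from its ATG, she should place the reverse transcription primer at about +150 to +175, the outer PCR primer at +90 to +115 and the inner at +40 to +65, adjusting for melting temperature and avoiding sequence shared with any fluorescent transformation marker. Sequencing from the inner primer will then show whichever junction the mosquito actually used.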